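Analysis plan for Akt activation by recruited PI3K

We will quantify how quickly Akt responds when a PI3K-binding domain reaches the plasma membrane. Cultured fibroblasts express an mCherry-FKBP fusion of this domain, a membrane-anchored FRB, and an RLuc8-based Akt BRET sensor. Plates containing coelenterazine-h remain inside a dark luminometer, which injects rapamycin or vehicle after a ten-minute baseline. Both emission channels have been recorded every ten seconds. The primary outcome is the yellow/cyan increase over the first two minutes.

Unequal dimming of the two channels shifts a BRET ratio even without signaling. Light near 440 nm can do this to RLuc8 with coelenterazine-h for up to about two minutes, which matters when recruitment is driven through CRY2. Our trigger is rapamycin and the wells receive no illumination, so the standard analysis applies.

We will subtract blanks, divide yellow by cyan, and normalize each well to its baseline. We will then subtract the matched vehicle trace and average over the first two minutes, retaining every reading and summarizing across independent plates.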